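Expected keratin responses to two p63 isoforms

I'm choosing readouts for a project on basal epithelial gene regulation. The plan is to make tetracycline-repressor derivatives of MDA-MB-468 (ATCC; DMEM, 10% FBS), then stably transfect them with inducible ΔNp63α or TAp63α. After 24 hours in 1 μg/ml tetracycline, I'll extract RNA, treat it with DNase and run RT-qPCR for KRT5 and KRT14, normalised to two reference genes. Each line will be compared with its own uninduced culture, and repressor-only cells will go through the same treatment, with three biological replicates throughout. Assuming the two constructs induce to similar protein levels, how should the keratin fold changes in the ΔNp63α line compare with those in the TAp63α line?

The isoform names are a poor guide to activity at these genes. ΔNp63α lacks the long N-terminal transactivation domain, but it retains activating capacity and directly supports KRT5 and KRT14 transcription in basal epithelia. TAp63α can recognise the same sites, but its C-terminal inhibitory domain holds it largely in a closed, weakly active form. Similar protein levels therefore needn't give similar responses.

I did consider whether your stock might express enough p63 of its own to blur the comparison. It would have to nearly saturate these targets or differ substantially between your derivatives. That seems unlikely against strong induction in lines from one ATCC parent, each compared with its own uninduced culture, and your uninduced blot lanes will show it. More relevant is that MDA-MB-468 is already basal-like. Existing keratin transcripts, which turn over slowly, may compress the fold changes at 24 hours, but shouldn't reverse their order.

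I would expect larger KRT5 and KRT14 increases in the ΔNp63α line, with a weaker or negligible response to TAp63α and repressor-only cells staying near onefold. As a rough guide, think of a few-fold rise at most for a keratin that is already abundant, with more room for whichever starts lower.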